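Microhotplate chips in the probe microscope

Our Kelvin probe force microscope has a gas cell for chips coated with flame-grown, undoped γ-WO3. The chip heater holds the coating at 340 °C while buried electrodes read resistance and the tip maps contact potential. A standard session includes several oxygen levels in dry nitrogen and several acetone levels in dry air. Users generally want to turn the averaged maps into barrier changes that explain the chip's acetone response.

1. Check the sign convention and tip stability, then confirm classical behavior on SnO2. Contact potential depends on the tip as well as the sample.
2. Convert the map averages to work function changes, and plot these and resistance against oxygen. Use oxygen for calibration only when both climb reversibly and ln R follows φ linearly. This coating can give a non-monotonic relation whichever probe reads it. Molecular oxygen dipoles are a suspected, unconfirmed cause.
3. If the check fails, save the points without fitting them. A forced calibration would put an arbitrary error into every barrier estimate.
4. Treat acetone as its own experiment, spanning fractions of a ppm to tens of ppm at one oxygen level. It can still follow ln(R/R_air) = Δφ/(mkT), and its slope then describes transduction better. Here kT is about 53 meV.
5. Read m near one, roughly 120 meV per resistance decade, as compatible with depletion control. For much smaller values, examine tip noise and obtain spectroscopy before assigning a cause.
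6. Without a validated reference, report qΔVs = m_ref·kT·ln(R/R_air) across plausible slopes, because linearity cannot exclude proportional affinity changes.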